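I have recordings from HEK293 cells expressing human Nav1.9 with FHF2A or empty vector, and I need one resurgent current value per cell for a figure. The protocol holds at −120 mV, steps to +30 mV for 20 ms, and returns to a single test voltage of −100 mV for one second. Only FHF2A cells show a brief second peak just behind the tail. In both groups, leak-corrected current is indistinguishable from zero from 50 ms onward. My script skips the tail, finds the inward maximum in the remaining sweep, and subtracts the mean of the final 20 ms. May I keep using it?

Yes, the script suits these recordings. The concern with Nav1.9 arises at voltages where activation and availability overlap. There, a sustained current creeps up over tens of milliseconds even without an FHF, probably because recovered channels reopen. A peak search can mistake it for resurgence, and subtracting it shrinks the true resurgent peak, which comes within a few milliseconds.

At your one test voltage, however, both groups sit at zero for the last 950 ms. With no sustained component present, the search will land on the early FHF2A peak, and the subtraction removes essentially nothing.

Keep the start of the search as early as the empty-vector tails allow, since resurgent current fades quickly and a late start costs amplitude. Apply that same start to every cell. Then calculate 100 × (measured amplitude)/(peak transient current near −30 mV), and state in the legend that the values refer to −100 mV. If you later add less negative test voltages, inspect the ends of those sweeps before reusing the script.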